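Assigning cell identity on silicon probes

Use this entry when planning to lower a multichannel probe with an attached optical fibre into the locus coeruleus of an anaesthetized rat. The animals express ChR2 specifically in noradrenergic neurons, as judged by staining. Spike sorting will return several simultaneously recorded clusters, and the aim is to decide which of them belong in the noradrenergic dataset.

1. Screen with 1 s pulses, starting at 20 mW and 445 nm. Some opsin-expressing neurons in this nucleus respond slowly, and brief flashes miss them.
2. Follow with 5–100 ms pulses and log each cluster's required duration, because tight locking is stronger evidence.
3. Check long pulses in slices from your preparation, because results differ between labs. Expect only labelled cells to be excited, and report slow clusters separately if unlabelled ones are too.
4. Otherwise, enter every cluster that long pulses drive above baseline as provisionally tagged.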